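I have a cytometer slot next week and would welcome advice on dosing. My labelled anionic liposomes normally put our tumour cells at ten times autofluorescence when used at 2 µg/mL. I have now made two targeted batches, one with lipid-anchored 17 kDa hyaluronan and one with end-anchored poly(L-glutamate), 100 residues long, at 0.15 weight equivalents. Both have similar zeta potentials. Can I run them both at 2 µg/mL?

Start there, but prepare for them to behave very differently despite their charge. Anchored hyaluronan can raise uptake where CD44 is plentiful, as in some liver cancer cells. Densely anchored poly(L-glutamate) can block the binding that bare liposomes already have, leaving about a tenth.

Your expected signal is background plus r times the bare signal above background, where r is relative association. For the polyglutamate batch, 1 + 0.1 × 9 is only about twice background. Reserve ten times the lipid for it, plus pilot material. Measure the hyaluronan batch before making more.

Before your slot, test each at 2, 6, 20 and 40 µg/mL against bare liposomes at 2 µg/mL. Subtract autofluorescence, normalise for brightness, and take r as the coated-to-bare ratio of signal per dose where the response is linear. Interpolate your dose, checking cell health and wash background.

If polyglutamate stays dim, adsorb it over poly(L-arginine), which can lift association roughly tenfold above bare. Both tenfold estimates rest on one ovarian line, so let your pilot decide.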